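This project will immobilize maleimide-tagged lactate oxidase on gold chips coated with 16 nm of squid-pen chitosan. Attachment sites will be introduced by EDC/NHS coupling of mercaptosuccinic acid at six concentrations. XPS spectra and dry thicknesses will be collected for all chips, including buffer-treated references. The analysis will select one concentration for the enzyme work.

Conditions that leave films thinner than the references, with elevated Au 4f, will be excluded first, however much sulfur they yield. Excess thiol may dislodge chitosan and occupy the gold, so high sulfur can signify lost coating. That mechanism remains unproven, so integrity will be measured on every chip. Thiolate at 162 eV will also trigger exclusion, but its absence will not reinstate a condition, because thinning begins earlier. Among eligible conditions, we will select the lowest concentration at which total sulfur multiplied by its 164 eV area fraction stops increasing.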